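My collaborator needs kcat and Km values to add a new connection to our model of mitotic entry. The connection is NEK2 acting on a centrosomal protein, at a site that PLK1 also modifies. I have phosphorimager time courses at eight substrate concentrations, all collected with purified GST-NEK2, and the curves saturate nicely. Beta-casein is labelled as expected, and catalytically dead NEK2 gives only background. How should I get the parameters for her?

A quick fit could give your model precise constants for a reaction that NEK2 alone does not detectably perform. GST-kinase preparations can accept additional substrates while looking normal on a standard one. Clean saturation and casein labelling cannot exclude this, and inactivating the kinase removes tag-enabled activity along with the real thing. Matching literature values obtained with GST would not help either.

Establish which enzyme form deserves fitting.

1. Make the decisive pair from a single stock: one portion cleaved and cleared of GST and protease, the other mock-treated. Inspect both by Coomassie staining for complete cutting and for degradation.
2. Add NEK2 carrying a small tag, preferably including some from a second expression host.
3. Measure the centrosomal protein and casein with all forms in one session, at identical molar concentrations, times and exposures. Include the dead mutant.
4. Use an enzyme dilution series to find where signal is proportional to input. There, compute R = net candidate signal / net casein signal for each form, where net means background-subtracted. This cancels differences in overall activity.
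5. Run a PLK1 dilution series in parallel, and test the substrate in its native assembled form. A genuine NEK2 reaction might still be minor by comparison.

If R agrees across forms and the mutant stays inactive, collect initial rates with cleaved enzyme and fit v = kcat[E][S]/(Km + [S]). Send the constants with the efficiency relative to PLK1, marked as in vitro values that establish no cellular role.

If cutting eliminates just the candidate signal, leave the connection out, since it depends on the tagged preparation under these conditions. Weaker activity could still lie below detection. If casein labelling fails too, suspect enzyme damage.

This behaviour is documented for one kinase, and its frequency is unknown. Until you have checked yours, tell her that the GST-NEK2 preparation phosphorylates the protein and that tag independence is untested.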